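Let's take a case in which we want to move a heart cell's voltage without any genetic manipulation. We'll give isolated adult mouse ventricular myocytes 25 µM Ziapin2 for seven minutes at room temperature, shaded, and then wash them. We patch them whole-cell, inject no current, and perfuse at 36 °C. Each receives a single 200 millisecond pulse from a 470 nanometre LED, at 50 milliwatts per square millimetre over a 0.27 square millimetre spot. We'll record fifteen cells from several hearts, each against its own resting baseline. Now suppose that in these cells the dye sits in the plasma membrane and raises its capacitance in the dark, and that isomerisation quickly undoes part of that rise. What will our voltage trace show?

I picture the myocyte taking up dye in the shade. Its capacitance rises, but during washing and patching its channels have ample time to restore the resting potential, roughly −75 mV. When light suddenly lowers the capacitance, the stored charge cannot change instantly, so the voltage becomes more negative. A 5% drop would give at most about 4 mV.

Could the cell cancel that before I see it? Its large inward rectifier conductance pulls it back within milliseconds, which will trim and shorten the deflection, but fast isomerisation should still leave it visible. I also consider heating, since the pulse delivers 2.7 millijoules. Very little blue light is absorbed by a single cell or its bath, so warming should be minor.

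I expect a brief hyperpolarisation at light onset, roughly a few millivolts, that decays while the light is still on. A depolarising rebound should follow as the membrane relaxes and capacitance recovers, with any recovery after light-off also pushing the voltage positive. If the rebound recruits enough inward current, the cell will fire an action potential, although the capacitance change alone doesn't guarantee that. The trace should be biphasic, negative first and then positive.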